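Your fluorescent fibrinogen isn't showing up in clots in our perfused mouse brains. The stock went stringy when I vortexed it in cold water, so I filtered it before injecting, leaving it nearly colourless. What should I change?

Change how you dissolve it. Fibrinogen dissolves poorly in cold water and aggregates when vortexed, so the strings were almost certainly your labelled protein. The lost colour means the filter removed most of it, and the mice received very little.

Start with a fresh vial at room temperature. Check its sheet for the diluent, usually saline or 0.1 M sodium bicarbonate at pH 8.3, and warm that to 37 °C. Aim for about 1.5 to 2 mg/mL and leave it in the dark with occasional gentle swirling, allowing an hour or so. Don't vortex or foam it. It should end up clear and distinctly coloured. Spin briefly to remove specks, and if you need to sterilise it, use a low protein binding filter only once it has dissolved. Measuring dye absorbance before and after will tell you what you lost. Freeze single-use aliquots and thaw them at 37 °C, since it can precipitate on ice.

Before using another mouse, spike a little into citrated plasma and add calcium and thrombin. A fluorescent fibre network confirms both that it clots and that your microscope can see it.

A reasonable starting dose is 100 to 200 µg per mouse intravenously, 10 to 15 minutes before inducing clots, because it mainly labels fibrin as it forms. Check a little plasma for fluorescence to confirm that the injection went in.

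Your existing brains may still be useful. Stain them with an anti-fibrin(ogen) antibody, plus CD41 for platelets. If clots appear, the failed label explains your result. If they don't, check your induction and compare with an unperfused, immersion-fixed brain, since perfusion can remove loose clots.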